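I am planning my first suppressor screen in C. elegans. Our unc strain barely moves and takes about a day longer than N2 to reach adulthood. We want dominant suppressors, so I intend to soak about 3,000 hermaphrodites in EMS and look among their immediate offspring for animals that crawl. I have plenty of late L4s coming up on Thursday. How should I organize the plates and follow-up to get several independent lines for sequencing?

Let Thursday's worms lay the groundwork by growing into egg donors, and mutagenize their offspring as L2s.

An ethylated guanine may be copied correctly several times before it mispairs. If you treat late L4s or adults, the mutation may become fixed only inside the F1 embryo. That worm can crawl because its muscles or neurons carry the suppressor, while its germline has nothing to pass on. Treating young larvae gives mutations time to become fixed in the parent's dividing germline.

1. Bleach gravid adults, hatch the eggs overnight without food, and feed the arrested L1s together.
2. Give EMS at L2, although L1 to L3 will do. N2 is at L2 about 16–24 hours after feeding at 20°C. Your strain is slower, so find its first molt on a pilot plate by watching for the pause in pumping. You want worms about a third of adult length. A pale vulval crescent means they have reached L4.
3. Spread the parents over many plates and look for crawlers throughout the brood.
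4. Single several crawlers per positive plate, since some will be sterile, but count only one line per plate as independent.
5. Score each crawler's progeny. About three-quarters should crawl if it was heterozygous, and all if it was one of the occasional homozygotes. If none crawl, it was probably mosaic.
6. Divide the number of transmitting candidates by the number of fertile candidates. If that fraction is low, treat earlier. Judge stages by independent heritable lines per treated parent.

You may hear that young larvae give jackpots of identical siblings. Delayed fixation usually keeps these clusters to a handful, though very early treatment does shrink broods.

The evidence is limited. Adults are clearly poor, the L4 penalty is moderate and less certain, and L2 may be no better than L1 or L3. Step 6 will show how your strain behaves.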